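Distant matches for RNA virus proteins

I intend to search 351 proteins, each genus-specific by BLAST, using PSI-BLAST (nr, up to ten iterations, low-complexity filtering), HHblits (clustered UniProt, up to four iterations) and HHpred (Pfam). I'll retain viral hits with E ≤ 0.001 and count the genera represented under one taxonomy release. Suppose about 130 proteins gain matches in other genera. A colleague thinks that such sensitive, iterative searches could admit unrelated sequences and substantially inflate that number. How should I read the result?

Let's follow one protein through the search. It enters as a single sequence whose relatives have diverged too far for BLAST to recognise. In the first round it gathers close neighbours and becomes a profile that records which positions matter. With each further round it can recognise more distant relatives, and we ask whether it still represents the original protein when we count its hits.

Could it pick up strangers by chance? At E ≤ 0.001, 351 queries and three methods give us roughly one chance hit. Even treating every iteration as a fresh opportunity gives only about five, before we discard nonviral hits. To change the conclusion we would need dozens of proteins to be wrongly matched, so the error estimates would have to be badly off across much of the set.

Could it drift? A coiled coil, a membrane segment or a neighbouring polyprotein domain can recruit unrelated sequences, which then steer later rounds. That is your colleague's best point, especially for ten rounds of PSI-BLAST. But the strict cutoff and low-complexity filtering limit it, and it chiefly affects particular susceptible queries. It may spoil a handful of assignments or exaggerate their breadth, but it is unlikely to manufacture most of 130. Meanwhile, RNA virus proteins diverge so quickly that we expect BLAST to miss many real relatives.

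So we should read this as about 37% of the apparently genus-specific proteins having probable homologues in other genera, with substantial inflation unlikely. We would inspect borderline matches appearing only in late iterations before naming them individually, and regard the remaining proteins as having no detected distant relatives, which doesn't prove they have none.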